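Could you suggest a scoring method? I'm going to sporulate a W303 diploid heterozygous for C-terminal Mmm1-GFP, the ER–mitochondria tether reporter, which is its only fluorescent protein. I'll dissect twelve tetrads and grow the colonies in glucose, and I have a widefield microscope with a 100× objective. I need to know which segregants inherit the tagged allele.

The obvious readout is green dots, and whenever one signal does the scoring, it pays to ask what else it marks. Trouble comes if unlike objects share the signal and your conclusion needs them told apart. Tagged Mmm1 does form foci without mitochondria or partner subunits in around a quarter of cells, which misleads people who call each dot a contact.

Your cells may well have those foci too. However, you're asking about inheritance, and a stray Mmm1-GFP focus requires the tagged allele just as a contact does. Either gives the right genotype.

Simply look at a few dozen log-phase cells from each colony, using tagged and untagged cells to set the exposure, and score cultures with clear puncta as positive. Complete tetrads should segregate two to two.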